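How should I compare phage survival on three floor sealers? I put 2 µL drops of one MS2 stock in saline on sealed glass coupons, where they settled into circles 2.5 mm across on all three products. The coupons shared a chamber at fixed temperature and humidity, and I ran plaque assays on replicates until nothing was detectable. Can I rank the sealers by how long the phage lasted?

Best answer: Yes. Identical drops can mislead when they bead on one material and spread on another, because virus dried at more infectious units per wetted area stays detectable longer. You would then need to match that density to compare the materials apart from spreading. Your drops all measured 2.5 mm across, so the same dose covered about 4.9 mm² everywhere, and density is already equal. Fit log titer against log time, omitting time zero and allowing curvature. Rank the sealers by when their curves cross a common detection limit, with confidence intervals.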